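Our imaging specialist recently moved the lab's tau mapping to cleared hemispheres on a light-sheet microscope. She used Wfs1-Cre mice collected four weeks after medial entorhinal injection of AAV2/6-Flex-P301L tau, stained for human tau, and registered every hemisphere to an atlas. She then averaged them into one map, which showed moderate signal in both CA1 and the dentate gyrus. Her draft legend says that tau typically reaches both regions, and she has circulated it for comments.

In Wfs1-Cre mice, the destination of entorhinal tau depends on injection depth as well as the driver. At AP −4.85 and ML +3.45 mm, DV −3.3 yields CA1-selective spread, and DV −3.7 yields dentate spread with fainter CA1 labeling. Averaging across placements can therefore produce a map that resembles no individual mouse, whatever the microscope.

She should mask the hippocampus in each volume, have a colleague classify the injection by its center and ventral extent, and build separate dorsal and ventral maps. In optical sagittal sections about 0.9 to 3.2 mm lateral, she should count somata at least twice as bright as negative neurons in the same image. After dividing by subfield area, CA1 minus dentate density should be positive in dorsal animals and perhaps negative in ventral ones.

The depth rule has little evidence behind it, so she should verify the projections with a Cre-dependent reporter at both sites. Before calling CA1 signal transfer, she also needs in situ hybridization for transgene RNA in matched tissue, because CA1 expresses Wfs1.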